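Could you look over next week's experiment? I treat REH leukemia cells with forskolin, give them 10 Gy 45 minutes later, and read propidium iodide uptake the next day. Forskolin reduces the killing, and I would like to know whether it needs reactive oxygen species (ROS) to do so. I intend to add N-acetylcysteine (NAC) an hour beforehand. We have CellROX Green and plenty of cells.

Go ahead with NAC. It misleads in these cells when paired with 8-CPT-cAMP or its EPAC-selective relative, because those mixtures cause apoptosis that resembles lost protection. Your agonist is forskolin, which does not become lethal with NAC.

Run vehicle, forskolin, NAC and both, each with and without irradiation, and use CellROX to confirm that ROS falls. For each treatment, calculate killing as 1 − (irradiated viability / matched unirradiated viability). If forskolin reduces that value less when NAC is present, you have support for ROS contributing to its protection.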